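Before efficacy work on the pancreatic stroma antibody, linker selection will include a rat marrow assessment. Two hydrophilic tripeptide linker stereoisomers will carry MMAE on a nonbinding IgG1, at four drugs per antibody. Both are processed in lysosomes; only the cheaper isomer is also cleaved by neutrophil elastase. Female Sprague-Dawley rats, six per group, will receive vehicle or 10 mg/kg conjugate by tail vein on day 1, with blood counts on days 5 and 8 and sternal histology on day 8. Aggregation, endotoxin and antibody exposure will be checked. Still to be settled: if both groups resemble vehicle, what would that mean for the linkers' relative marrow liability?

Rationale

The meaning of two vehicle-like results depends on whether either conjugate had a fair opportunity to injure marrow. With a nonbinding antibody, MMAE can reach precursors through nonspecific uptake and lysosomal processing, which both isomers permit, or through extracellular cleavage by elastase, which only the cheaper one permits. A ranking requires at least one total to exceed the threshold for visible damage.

Would one dose give the elastase route that opportunity? Counts on days 5 and 8 suit an acute insult, but a small injury repeated with each treatment could be invisible then and substantial later. Matched antibody exposure would not exclude this.

The design shows only that the possibility is untested. What actually tends to happen has to be taken from experimental results with MMAE conjugates. Acute marrow toxicity largely follows hydrophobicity, so two hydrophilic linkers can both look clean after one dose, yet the protease-sensitive one can deplete marrow markedly after several. That evidence is thin, and the minimum number of doses is unknown.

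A double negative will accordingly leave relative liability unresolved, and choosing the cheaper isomer on it would risk carrying cumulative toxicity forward. The study should keep 10 mg/kg and extend to four weekly doses, with the linkers ranked on neutrophil and reticulocyte counts on days 22 and 29 and marrow cellularity on day 29.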